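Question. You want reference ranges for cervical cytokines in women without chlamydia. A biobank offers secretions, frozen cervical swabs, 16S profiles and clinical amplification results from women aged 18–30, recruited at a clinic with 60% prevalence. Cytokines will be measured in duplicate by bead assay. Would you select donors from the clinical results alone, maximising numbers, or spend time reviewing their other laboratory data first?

Model answer. A reference group is being drawn, on one test, from a population in which disease is the majority state. Under those conditions a negative result is less reassuring than the assay's specifications suggest. Its detection limit concerns the contents of the tube, and some cases escape, probably through low burden or uneven sampling.

At 60% prevalence, 90–95% sensitivity and near-perfect specificity, about 7–13% of the negative donors would be infected. A reference range's upper limit is usually set by the highest 2.5% of values, so even a few inflamed donors could raise it and make abnormal results look normal.

Review the other data first, specifically the 16S profiles. In a cohort like this, chlamydial reads in test-negative women can mostly mark infections that the diagnostic missed, even though sequencing is less sensitive overall. Because the evidence is limited, confirm each case. Check that the database can assign C. trachomatis, identify negative donors with reads, and test fresh extractions of their frozen swabs by replicate, specific qPCR. Run blanks and double-negative donors too, as similar positivity there would undermine the result. Count confirmed donors as infected, calculate the ranges without them, and show how the original selection changes the limits.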